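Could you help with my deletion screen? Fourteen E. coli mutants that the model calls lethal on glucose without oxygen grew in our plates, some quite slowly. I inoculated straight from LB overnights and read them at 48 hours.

My first suspect is carryover from the LB. Transferred medium and the cells' own vitamin and cofactor stores can support several generations, especially from a heavy inoculum. Wash twice in minimal salts, inoculate at about OD 0.005, and passage twice more at 1:100 in anaerobic glucose medium. On agar, restreak for single colonies. Growth that fades was carryover. Include wild type, a known auxotroph and a no-glucose control.

Next is residual oxygen, particularly if the genes are only essential anaerobically in the model. Pre-reduce plates and medium for at least 24 hours, longer for plasticware, and include resazurin. Wild type on glycerol without an electron acceptor should barely grow.

If growth persists, check the strains by PCR for both the deletion junction and absence of the gene, since mixed stocks and duplications occur. Space the mutants apart as well, because neighbours on agar can feed them. A few large colonies or growth after a long lag suggests suppressors.

Verified mutants that keep growing point to the model, usually a missing isozyme or bypass, or a biomass component that isn't really essential. Check that its medium matches yours, including any thiamine, and that your lethal cutoff isn't counting slow growth as none.

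Before repeating, find which biomass precursor each deletion blocks in the model. Vitamins and cofactors are the likeliest carryover cases.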